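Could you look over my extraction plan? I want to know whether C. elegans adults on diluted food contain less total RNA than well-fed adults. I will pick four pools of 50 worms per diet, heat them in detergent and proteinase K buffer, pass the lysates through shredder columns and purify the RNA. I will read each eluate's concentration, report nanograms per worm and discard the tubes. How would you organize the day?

Your extraction suits this question. Heating C. elegans in that buffer before shearing does give degraded RNA, which matters when the RNA is destined for something like full-length cDNA sequencing. For that work, you would chill undigested worms in RNAlater on dry ice and bead-mill them in RLT. However, the two routes recover about the same amount of RNA, and your samples are finished once you have measured that amount.

1. Synchronize the cultures and collect both diets at the same adult stage, so that differences in development are not mistaken for an effect of food.
2. Rinse the worms to remove bacteria, which carry RNA of their own. Count 50 into each tube and record any shortfall, because that count is your denominator.
3. Add the same volume of detergent and proteinase K buffer to every pool. Include a tube without worms as a blank.
4. Heat at 65 °C for 10 minutes and then at 85 °C for 1 minute. Run both diets together so that they receive the same handling.
5. Add your kit's RNA lysis buffer and spin each lysate through a shredder column, alternating between diets as you work along the rack.
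6. Add ethanol, bind and wash according to the kit instructions. Elute every sample in the same volume of water, such as 30 µL.
7. Measure concentration with an RNA-selective fluorescent assay, reading the blank and all eight samples against the same standards.
8. Multiply each concentration by its eluate volume and divide by the number of worms. Treat each pool as one replicate.

Go ahead with the digestion as planned, and compare the four values of nanograms per worm from diluted food with the four from full food.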